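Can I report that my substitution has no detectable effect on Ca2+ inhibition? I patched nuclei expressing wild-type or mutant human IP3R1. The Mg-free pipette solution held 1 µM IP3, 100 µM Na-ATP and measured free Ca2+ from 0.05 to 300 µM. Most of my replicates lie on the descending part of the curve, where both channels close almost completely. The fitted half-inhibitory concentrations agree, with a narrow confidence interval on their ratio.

A hasty verdict of "no effect" can miss a real defect when recordings use saturating free ATP, such as 5 mM without Mg2+. Under those conditions, a mutant with weakened inhibition can close just like wild type.

Your pipette held 100 µM, though, near the type 1 receptor's EC50 of about 150 µM, so that concern does not apply. You also covered the descending limb well. Go ahead and report no detectable change in inhibition under these conditions, giving both fits, the interval on their ratio and your solution recipe.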